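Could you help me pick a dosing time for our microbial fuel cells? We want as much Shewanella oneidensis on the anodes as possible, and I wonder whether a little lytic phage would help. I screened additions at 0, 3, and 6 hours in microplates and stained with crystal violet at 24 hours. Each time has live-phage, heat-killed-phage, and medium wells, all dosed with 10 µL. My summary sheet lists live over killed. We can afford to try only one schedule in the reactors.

Rebuild that sheet before committing a reactor, because it could hide the very gain you want. Killed stock can thicken biofilm on its own. Dividing by it may make a helpful dose appear neutral or destructive, and if its effect changes with addition time, you could select the wrong hour.

For each time within each independent run, find the blank-corrected means for live phage (P), killed phage (H), and medium (U). Score the schedule as 100 × (P − U) / U. Then score killed stock as another treatment, using 100 × (H − U) / U.

Look at H/U at all three times to see how far your original ratios were distorted. Other groups have had inconsistent results with heated stock, so your own wells must settle whether it matters here.

Take forward the time with the largest reproducible gain over medium, provided there is one. Early addition is plausible, but the response depends on the host. Run it beside a reactor given medium alone, since staining on plastic does not establish anode coverage or current.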